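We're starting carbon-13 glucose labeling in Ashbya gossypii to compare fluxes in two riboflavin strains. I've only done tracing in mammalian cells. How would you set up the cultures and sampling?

Use baffled flasks at 28 to 30 °C and 200 rpm, three or four per strain, in defined medium with biotin and inositol, since yeast extract contributes unlabeled carbon. Inoculate with spores or washed, blended mycelium at under 1% of final biomass. Run 20% uniformly labeled glucose alongside parallel cultures on glucose labeled at carbon 1, plus an unlabeled control.

Unlike typical mammalian tracing, you'll read labeling in protein. Filter mycelium at three points during growth, hydrolyze in 6 M HCl at 105 °C overnight, and measure amino acids by GC-MS. Track dry weight, glucose, ethanol and riboflavin (protected from light) to constrain fluxes. Check that both strains still have nitrogen in the broth at those points, since dry weight can keep rising after it runs out.

Pilot unlabeled first, because riboflavin accumulates mostly as growth slows. For that phase, pulse the label, filter and freeze within seconds, and analyze free metabolites and riboflavin.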